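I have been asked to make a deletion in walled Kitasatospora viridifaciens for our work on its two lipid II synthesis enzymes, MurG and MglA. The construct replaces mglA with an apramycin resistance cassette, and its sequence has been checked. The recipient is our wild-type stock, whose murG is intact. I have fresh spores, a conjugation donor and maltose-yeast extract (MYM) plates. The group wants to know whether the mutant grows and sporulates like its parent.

My first thought is whether this wall gene needs a special recovery medium. That problem arises when murG is removed and the cell must rely on MglA. Such mutants can fail to appear on MYM even though they grow well there after recovery on high-sucrose L-phase medium.

Here the target is mglA, and murG stays intact. The cell keeps its usual enzyme throughout, and mglA alone is readily deleted on MYM. Sucrose would add work and needless osmotic stress, so I will use the ordinary procedure.

1. I will mate the donor with the spores on standard conjugation agar at 30°C, including a no-donor control to check the selection.
2. After about 20 hours, I will overlay with apramycin at 50 µg/mL and with nalidixic acid to remove the donor.
3. I will allow about a week for colonies, then restreak them on selective MYM.
4. I will passage them on MYM without selecting for the backbone, allowing the second crossover, and plate spores for single colonies.
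5. I will screen for colonies that resist apramycin but have lost the backbone resistance.
6. I will confirm both replacement junctions by PCR and run a sensitive reaction inside mglA, using parental DNA as a positive control. Hyphae carry multiple chromosomes, so resistance alone does not prove that every copy is gone. I will also verify that murG remains.
7. I will freeze several independent mutants and plate them beside the parent on MYM, comparing hyphae and sporulation after about seven days.
8. I will compare their growth on low doses of penicillin and ampicillin, with tetracycline as a control, since normal appearance can hide a wall defect.

If no mutants appear, I will check delivery and recombination first. Nothing about this genotype calls for changing the medium.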